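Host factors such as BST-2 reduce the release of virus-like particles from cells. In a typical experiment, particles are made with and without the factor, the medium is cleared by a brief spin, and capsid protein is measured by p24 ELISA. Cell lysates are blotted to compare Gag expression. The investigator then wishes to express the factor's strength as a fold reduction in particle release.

That figure should come from pelleted material. Medium also contains free capsid protein, which the ELISA detects and a tether need not retain. When few particles escape, most of the remaining p24 may be non-pelletable. A 5–8-fold difference in clarified medium can thus conceal a particle difference of roughly 20–40-fold, even with tight replicates and equal Gag expression. The gap is not seen consistently across laboratories, so test for it in your own cells instead of applying a multiplier.

1. Reserve an aliquot of each clarified medium as the input.
2. Centrifuge equal volumes at 23,000 g for three hours, or ultracentrifuge through 20% sucrose for less soluble carryover.
3. Assay the input, pellet and remaining supernatant, multiplying concentration by volume to obtain amounts. The two fractions should add up to the input. Losing a small pellet makes restriction look too strong.
4. Calculate f = pellet antigen / input antigen for each condition.
5. Report the permissive-to-restricted pellet ratio, allowing for cellular Gag. Before that adjustment, it equals the unfractionated ratio × f(permissive) / f(restricted). Hypothetical fractions of 0.8 and 0.2 would turn sixfold into 24-fold.
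6. Confirm by immunoblot, serially diluting the permissive pellet until its capsid band matches the restricted one. Inspect Gag processing too, because many ELISAs detect uncleaved Gag poorly.

The unfractionated ratio is adequate if the two fractions prove similar. If they cannot be measured, report a fold change in supernatant antigen and describe it as a probable lower bound on the particle effect, which may be several times larger. Do not translate it into a percentage of particles retained.

Pellet antigen itself reflects particle number only when Gag content per particle is comparable. Also, when an antagonist provides the permissive condition, the comparison reveals only the restriction that it relieves.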